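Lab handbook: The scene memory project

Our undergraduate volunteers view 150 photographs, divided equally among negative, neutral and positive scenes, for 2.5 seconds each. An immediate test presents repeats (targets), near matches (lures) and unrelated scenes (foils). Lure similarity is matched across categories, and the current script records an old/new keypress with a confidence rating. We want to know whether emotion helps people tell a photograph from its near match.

1. Change the keys to "old" (identical), "similar" (resembling a studied scene) and "new" (completely new), with scripted instructions. Two keys merge noticing a change with never retrieving the original. Neither similarity matching nor confidence ratings separate these.
2. Keep foils in every category, because each needs its own response baseline.
3. Calculate P(similar | lure) − P(similar | foil) per person and category. Use this in the primary repeated-measures analysis, since it credits recognized resemblance.
4. Calculate P(old | target) − P(old | foil), because recognition is a separate question.
5. Report P(new | lure) − P(new | target) only for comparison with earlier work. It can favor neutral scenes while the primary index favors emotional ones.
6. Inspect all response proportions to explain differences. For lures, extra "old" answers suggest confusion and extra "new" answers suggest retrieval failure. Frequent "similar" answers to targets suggest uncertainty.
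7. Obtain independent arousal ratings for every image, including foils. Compare valence-matched high- and low-arousal halves within categories, because arousal can mimic a valence effect.
8. Pilot any change in timing or population. The evidence is limited to young adults tested immediately, and brief exposures may remove the emotional advantage.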